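## When a phosphate transporter fails to rescue yeast

When you test a candidate in yeast lacking its five inorganic phosphate (Pi) transporters, the usual approach is to spot cells on plates with Pi as the only phosphorus source. Glycerol-3-phosphate (G3P) is left out because it bypasses the selection, and a candidate that fails to rescue is scored as inactive. Yet a candidate can fail on Pi alone and outgrow the empty vector on plates that also contain 1 mM G3P. This is known from one protein, eucalyptus EgPT8, on plates judged by eye.

In liquid medium with both sources, cells carrying EgPT8 grow faster during log phase than empty-vector cells and contain more total phosphorus. G3P may supply basal growth that lets weak Pi transport show, or the protein might improve the uptake or use of G3P itself.

This behavior holds in Saccharomyces cerevisiae strain EY917 at pH 5.8 and 28°C. How widely it extends isn't established. Pi-only plates remain the right test for candidates that rescue on them, as the related EgPT4 does. Rescue with G3P does not guarantee phosphate uptake in the plant, where EgPT8 fails to replace the Medicago transporter MtPT4.

## Plating with and without glycerol-3-phosphate

Run Pi plates both with and without 1 mM G3P before calling a candidate inactive. Put the empty vector and a known transporter on every plate, and add a G3P-only plate to ask whether any advantage depends on added Pi. Compare the plates at matched times, such as three and six days.

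Grow cells in selective medium with 1 mM G3P to an OD600 of 1. Starve them in phosphate-free medium for 4 hours, adjust to an OD600 of 0.5, and spot tenfold dilutions. The preparation is working if the known transporter grows on Pi alone and the empty vector does not.

To confirm a plate result, use liquid cultures containing 1 mM G3P and 1 mM Pi. Follow growth for about 28 hours, and measure total phosphorus in washed cells harvested at an OD600 of 1. These assays are working if they separate the known transporter from the empty vector. Neither tells you which source supplied the phosphorus, and liquid growth can rank candidates differently from plates.

## Scoring the candidate

If the candidate's advantage needs added Pi or increases with it, treat it as a possible weak Pi transporter and confirm by tracer uptake. If the advantage is equal on G3P alone, record a growth effect with the substrate unresolved. Score the candidate as having no detectable activity only when the controls work and it shows no advantage in either series.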